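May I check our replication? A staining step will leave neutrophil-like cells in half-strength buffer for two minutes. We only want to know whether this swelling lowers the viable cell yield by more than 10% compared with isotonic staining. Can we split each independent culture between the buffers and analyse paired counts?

Expanding a folded surface does invite a mistake, since it may open out without tightening. Your cells can nearly double in volume with no detectable tension increase, probably for that reason. The evidence is mixed, so anyone attributing an effect to tension should check tether force.

However, that mistake requires a claim about tension, and you are asking only how many cells survive a buffer and are recovered. The count answers that whether their membranes tighten or not.

Go ahead with the paired design. Treat each culture as one replicate, choose the number from your usual counting variability, and report whether the confidence interval for the yield ratio lies above 0.90.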